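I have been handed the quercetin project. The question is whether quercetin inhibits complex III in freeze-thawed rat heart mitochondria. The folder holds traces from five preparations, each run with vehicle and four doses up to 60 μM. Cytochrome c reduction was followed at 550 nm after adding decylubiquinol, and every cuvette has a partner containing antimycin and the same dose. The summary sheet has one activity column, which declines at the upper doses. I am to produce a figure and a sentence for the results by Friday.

Each number in that column began as two slopes: a total rate, T, and a background with antimycin, B. Someone then took S = T − B. So S can fall because T fell or because B rose, and the column cannot tell me which.

That matters because quercetin is redox-active. If it reduces cytochrome c, oxidizes the quinol or ferries electrons between them, it competes for the enzyme's substrates. Don't the matched partners cover that? Only if the side reaction runs equally fast with the enzyme working and blocked. If it runs faster when the enzyme is blocked, I subtract too much and see apparent inhibition.

My main job, then, is to find out which rate moved. I will recover the initial T and B for every preparation and dose, calculate changes from that preparation's own vehicle, and put confidence intervals on them across the five preparations. Since ΔS = ΔT − ΔB, I can apportion the loss. The main figure will show T, B and S against dose in the same absolute units.

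Falling T with stable B would support inhibition. Rising B with steady T would point to interference, and if T falls while B rises, both may contribute. I must not call T steady if its interval is wide.

If B rises, I will run quercetin without mitochondria against cytochrome c alone, quinol alone and both together. Negative results would still leave room for a bypass that needs mitochondrial material. A side reaction could also hide real inhibition, so I will want oxygen consumption before saying anything about catalysis.

If background explains the loss, Friday's sentence will read: "The antimycin-sensitive rate fell because the insensitive rate rose, suggesting nonspecific electron transfer without establishing inhibition." If B is flat and the enzyme-free controls show nothing, the existing column stands.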